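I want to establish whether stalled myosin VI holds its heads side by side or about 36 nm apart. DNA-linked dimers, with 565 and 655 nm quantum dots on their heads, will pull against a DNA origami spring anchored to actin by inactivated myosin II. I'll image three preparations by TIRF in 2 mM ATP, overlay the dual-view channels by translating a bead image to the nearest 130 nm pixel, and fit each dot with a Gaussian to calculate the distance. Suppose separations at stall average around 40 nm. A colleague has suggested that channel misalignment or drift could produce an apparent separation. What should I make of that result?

The measured separation is the true head-to-head vector plus any residual offset between the colour channels. Stage drift largely cancels because both dots are imaged simultaneously and move together. Registration error does not cancel, because each dot is seen through a different optical path.

Alignment to the nearest 130 nm pixel leaves up to 65 nm of error per axis, with a typical total offset of roughly 50 nm. Chromatic magnification and rotation can add more. Gaussian fitting locates each spot precisely but preserves this offset, as does averaging across preparations. Adjacent heads could therefore readily appear 40 nm apart. Localisation noise also inflates unsigned distances, although it would need to be roughly 20 nm per axis for each dot to explain the result alone, which is unlikely with bright quantum dots.

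The 40 nm average cannot distinguish the two arrangements, so the colleague is right about misalignment. The channels need a subpixel map across the field, built from multicolour beads and verified to a few nanometres on independent beads. Existing bead images may allow this retrospectively. Signed separations should then be measured along actin: a real 36 nm spacing follows the filament's orientation and changes sign according to which colour leads, whereas an optical offset stays fixed in camera coordinates.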